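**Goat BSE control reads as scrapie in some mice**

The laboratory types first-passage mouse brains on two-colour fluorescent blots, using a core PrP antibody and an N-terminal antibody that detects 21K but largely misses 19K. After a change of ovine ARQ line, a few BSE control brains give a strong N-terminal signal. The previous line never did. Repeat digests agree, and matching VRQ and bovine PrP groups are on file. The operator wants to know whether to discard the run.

**Likely cause:** Authentic BSE can produce 21K PrPSc in some recipients, and the antibody reports that faithfully. Identical PrP sequences do not guarantee that two lines behave alike. A few such brains do not establish contamination.

**Action:** Keep the run while you assess the control across hosts.

1. Record each positive brain as 19K, 21K or mixed, using band position as well as antibody signal.
2. Drop negatives lost before day 100. Grade the mean survival of positives as 1.00 (under 200 days), 0.83 (200–299), 0.67 (300–399), 0.50 (400–499), 0.33 (500–599) or 0.17 (longer).
3. Multiply that grade by the line's fraction positive to obtain transmission efficiency. BSE should be less efficient in VRQ than in both ARQ and bovine PrP mice.
4. Confirm mostly diglycosylated PrPSc in the bovine PrP brains.

If both checks fit, the control is behaving as BSE. If they conflict, or every line transmits poorly, treat the run as inconclusive. Data on 21K frequency are sparse, so build expectations from each line's own references and set no fixed cutoff.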